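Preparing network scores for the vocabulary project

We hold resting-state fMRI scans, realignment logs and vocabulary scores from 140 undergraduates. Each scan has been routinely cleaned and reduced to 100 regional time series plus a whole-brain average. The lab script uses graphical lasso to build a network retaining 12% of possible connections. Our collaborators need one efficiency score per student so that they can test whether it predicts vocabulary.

1. Fit x = a + b·g + e for every region x, with g the whole-brain average. Without this, graphs at roughly 5–25% density tend to track head motion. Only denser ones largely escape.
2. Build networks from the residuals e. Prior regression reduces motion dependence, whereas entering g as node 101 leaves it intact.
3. Supply unregressed scores too, because regression can distort group differences.
4. Correlate both sets with mean framewise displacement before handover, because the supporting evidence is narrow and some dependence may remain.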